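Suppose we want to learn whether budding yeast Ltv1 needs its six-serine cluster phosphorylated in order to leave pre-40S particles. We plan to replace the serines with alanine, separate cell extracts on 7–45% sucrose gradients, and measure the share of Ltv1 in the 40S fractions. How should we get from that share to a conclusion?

Each substitution both removes a phosphorylation site and changes the protein, so measured retention reflects their combined effects. Retention therefore need not rise with the number of substitutions. In Ltv1, three replacements impair release while six leave it normal, possibly because the extra changes loosen binding.

It follows that normal release with six alanines cannot show that phosphorylation is dispensable. We need the intermediate cases, and several, because combinations differ. Build S336A/S339A/S342A and other subsets alongside the full mutant, then compare retention across them all, with wild-type and deletion extracts as controls.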